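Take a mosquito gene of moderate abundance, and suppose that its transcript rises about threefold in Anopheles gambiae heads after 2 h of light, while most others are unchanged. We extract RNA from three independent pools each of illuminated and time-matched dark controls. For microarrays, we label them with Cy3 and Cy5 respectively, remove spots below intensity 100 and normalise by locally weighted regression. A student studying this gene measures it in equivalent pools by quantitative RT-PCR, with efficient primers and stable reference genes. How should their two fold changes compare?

A threefold rise is about 1.6 log2 units, so I want to see whether anything in either measurement is large enough to compete with that. A moderately abundant transcript might give a spot intensity of roughly 1,000 to a few thousand. Tripling that leaves it well above the cutoff of 100 and well below a typical scanner ceiling of about 65,000. Both labelled samples also compete for the same probe, which helps preserve their ratio.

Background and cross-hybridisation could compress the result. If true signals of 3,000 and 1,000 each carried an extra 200, I would read about 2.7-fold. To pull the ratio down to 1.5, the unwanted signal would have to be three times the true dark signal, which is unlikely for a reasonably specific probe at this abundance.

Dye bias deserves thought because the illuminated sample always gets Cy3. Locally weighted regression removes the overall and intensity-dependent bias, and it should work well here because most transcripts are unchanged. One responding gene will barely move the fitted curve. Gene-specific dye bias would survive and repeat in all three pools, but I would roughly expect a few tenths of a log2 unit at most for a typical probe. That could matter for a 1.3-fold change, but is small beside 1.6 log2 units. A dye swap would measure it if the precise ratio mattered.

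For the student, efficient amplification turns a threefold rise into a threshold crossing about 1.6 cycles earlier after reference correction, comfortably above technical scatter of roughly 0.2 cycles.

I expect the two methods to agree in direction and approximate size. Quantitative RT-PCR should give about threefold, and the array should give about the same or slightly less, roughly 2.5- to 3-fold.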